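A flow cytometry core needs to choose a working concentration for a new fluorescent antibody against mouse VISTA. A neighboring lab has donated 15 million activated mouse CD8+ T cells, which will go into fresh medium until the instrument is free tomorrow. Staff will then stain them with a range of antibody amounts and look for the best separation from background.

Staining intensity depends on available antigen, and on these cells surface VISTA depends on recent culture density. Below roughly 3 × 10⁶/mL it disappears within a day, whereas crowded cells keep it for at least three. A routine split would therefore make a good reagent look weak at every concentration.

Because density is count over volume, it follows that volume in mL must not exceed live count ÷ (3 × 10⁶). Hold these cells in at most 5 mL, divided among 96-well plate wells. That threshold has single-laboratory support, so confirm expression on both days with an established antibody.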